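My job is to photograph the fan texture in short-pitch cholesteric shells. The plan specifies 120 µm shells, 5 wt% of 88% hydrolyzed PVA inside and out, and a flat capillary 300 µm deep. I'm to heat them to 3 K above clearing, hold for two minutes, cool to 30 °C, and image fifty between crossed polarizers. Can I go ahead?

Squashing isn't a concern, since the capillary is more than twice as deep as a shell. I'm less comfortable relying on an everyday stabilizer while the material beneath it loses its order and rebuilds it. Good coverage of a settled surface says little about coverage during that rebuilding.

In my case, the step that creates the fans also tests the PVA. Its acetate groups may be driven out of the liquid crystal as order returns, exposing the surface, though that's conjecture. I could have nothing left to photograph.

Shells in 5 wt% of 80–89% hydrolyzed PVA can tolerate clearing but rupture seconds after cooling back, so the recipe has to change. I'll use 5 wt% of 99+% PVA (85–124 kg/mol) in both phases, dissolved at 90–95 °C. It keeps shells intact and eliminates the anchoring switch before clearing, which I'm not studying. To confirm this for our mixture, I'll count a small sample before and after one cycle, with the camera running before cooling starts. Birefringence should rise evenly over each shell, without isolated bright islands.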